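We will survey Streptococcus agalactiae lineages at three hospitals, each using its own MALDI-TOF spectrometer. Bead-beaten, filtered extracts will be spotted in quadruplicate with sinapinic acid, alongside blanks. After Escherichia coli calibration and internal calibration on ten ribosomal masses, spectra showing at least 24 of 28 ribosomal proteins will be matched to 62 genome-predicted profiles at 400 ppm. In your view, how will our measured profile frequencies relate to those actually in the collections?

If I imagine the frequencies coming out wrong despite clean blanks and good calibration, I first suspect that one spectrometer loses a discriminating peak. Calibration checks where peaks sit, and a spectrum could pass with 24 proteins while lacking the one separating two lineages. Instruments do differ in sensitivity, especially at higher masses. However, ribosomal proteins are abundant, bead-beating releases them well, sinapinic acid suits the larger ones, and four spots give several chances of detection. A missing peak also normally leaves a visible tie between profiles. Serious bias would need repeated loss of a decisive peak in a common lineage, with ties then forced or discarded, which seems unlikely to be widespread.

Could the instruments instead assign the wrong mass variant? At 400 ppm, the window is 4 Da either side at 10 kDa and 8 Da at 20 kDa. Most amino acid substitutions shift the mass by 14 Da or more, and ten internal calibrants should hold the error within that window on each instrument. Nearly equal masses will remain indistinguishable, but that limits lineage resolution similarly at all sites. Because matching uses sequence-determined masses, differences in relative peak height matter little.

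The step the controls see least is the reference list. An unlisted variant could look like a missing protein, pass the threshold and be assigned to its nearest relative. To reshape the frequencies, such variants would have to be common. Human S. agalactiae collections are dominated by a few clonal complexes with conserved ribosomal proteins, so I expect 62 profiles to cover the great majority.

I therefore expect your measured frequencies to track the true profile frequencies closely and to be comparable across the three hospitals. A small remainder will be ambiguous or unmatched and should be reported as such, with the rarest profiles carrying the most uncertainty.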